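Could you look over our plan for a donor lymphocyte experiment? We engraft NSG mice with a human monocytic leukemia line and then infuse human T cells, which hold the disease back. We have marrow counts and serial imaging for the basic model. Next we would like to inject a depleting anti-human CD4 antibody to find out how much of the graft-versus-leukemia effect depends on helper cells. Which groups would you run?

An anti-CD4 antibody can act on any cell displaying CD4, and human monocytic leukemias often display it. Direct suppression of your leukemia could compensate for lost helpers, making them appear useless or harmful. An isotype group cannot separate these effects.

Start at the cytometer. Test the exact stock you inject with the depleting clone, using Fc blocking, a live/dead stain, an isotype and human blood lymphocytes as the positive control. Examine leukemia recovered from untreated mice too, since expression may shift after engraftment.

If it is positive, leave the antibody out of the animals. Prepare donor T cells by negative selection, and run groups receiving total T cells, T cells lacking the CD4 fraction, CD4 cells alone, or no cells. Match the CD8 dose in the first two groups. Their comparison tests necessity, while the last two test sufficiency. Validate this arrangement in your model.

If it is negative, give antibody or isotype to mice with and without donor cells, and compare the benefit of infusion under each treatment.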